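To test whether a gene protects plants from a virus, breeders grade symptoms. A gene may greatly reduce yellowing while leaves still curl, so a combined grade, dominated by curling, undersells it. Each symptom needs its own score.

In cells lining blood vessels, the regulator DLC1 blocks activation of the signalling protein Rho at the bottom membrane. Whole-cell assays miss this because active Rho elsewhere fills the total. In both cases, unresponsive parts conceal a responsive one.

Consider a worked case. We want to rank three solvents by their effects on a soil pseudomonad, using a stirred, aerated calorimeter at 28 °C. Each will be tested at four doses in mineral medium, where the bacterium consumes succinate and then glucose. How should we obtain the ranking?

This culture also has separable parts that one score could obscure. Succinate growth might persist like curling, while glucose growth responds like the bottom membrane. Ranking by initial rate could then make the most disruptive solvent seem mildest, although only measurement will show whether it does.

An inhibitor can change a later phase alone, or move maximal rate and nutrient affinity so that their effects cancel. Separating phases is therefore only half the remedy. Plot heat flow against cumulative heat, divide the curve by its peaks, and check that heat tracks biomass within each segment. Fit maximal rate and apparent affinity for each, excluding transitions. Compare both with the matching control phase, and state which phase and parameter each ranking describes.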